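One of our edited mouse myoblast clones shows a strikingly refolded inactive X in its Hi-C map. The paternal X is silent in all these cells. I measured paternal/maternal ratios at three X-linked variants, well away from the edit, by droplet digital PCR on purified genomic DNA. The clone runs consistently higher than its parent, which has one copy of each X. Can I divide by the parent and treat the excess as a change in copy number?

Your ratios come from PCR on purified DNA, which retains none of the chromosome's nuclear folding. Had you counted Hi-C reads, intrachromosomal pairs could have inflated the inactive X more in the clone than in the parent, and you would have needed interchromosomal pairs alone. Here, go ahead. At each variant, divide the clone's paternal/maternal concentration ratio by the parent's, then average the three. An excess beyond replicate error supports a real imbalance. X-paint FISH will show how many cells have an altered X count.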